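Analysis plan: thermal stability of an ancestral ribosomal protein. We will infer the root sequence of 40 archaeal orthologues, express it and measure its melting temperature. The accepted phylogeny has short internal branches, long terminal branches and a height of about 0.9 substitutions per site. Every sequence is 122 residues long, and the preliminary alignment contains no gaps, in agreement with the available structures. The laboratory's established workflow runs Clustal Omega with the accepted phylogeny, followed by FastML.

We will keep the established workflow, including the accepted phylogeny as the guide tree. Supplying even a correct tree to Clustal Omega can impair root reconstruction when a deep, star-like family also has frequent insertions and deletions, which make the assignment of residues to columns ambiguous. This family is deep and star-like, but its sequences are equal in length and align without gaps. The choice of aligner or guide tree should therefore make little difference. Marginal reconstruction will use the full alignment and the same phylogeny.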